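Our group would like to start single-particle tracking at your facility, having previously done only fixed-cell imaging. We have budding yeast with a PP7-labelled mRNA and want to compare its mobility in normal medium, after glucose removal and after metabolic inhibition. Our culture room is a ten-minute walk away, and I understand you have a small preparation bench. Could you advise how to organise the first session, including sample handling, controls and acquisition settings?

Use the first session to establish reliable tracking in normal medium, then try one round of treatments. Bring growing cultures and treat them at our bench, because pelleted or crowded cells can begin starving during the walk.

1. Grow cells in low-fluorescence synthetic medium to OD 0.3 to 0.5. Carry them in an insulated container with warm media, and allow 20 minutes of shaking at 30°C on arrival.
2. Settle cells for five to ten minutes in glass-bottom chambers coated with concanavalin A.
3. Start with a 100× high-NA objective, inclined illumination, 20 to 50 ms frames and 500 frames per field. Use the lowest power giving clear spots, then keep settings and temperature fixed.
4. Remove glucose with three exchanges of glucose-free medium. Give controls identical exchanges with glucose present.
5. For inhibition, use 10 mM azide plus 20 mM 2-deoxyglucose without glucose, since fermentation otherwise sustains ATP. Deliver it the same way every time, as washing beforehand can change how much azide slows particles. Match pH throughout, and tell us beforehand so we can arrange azide waste.
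6. Stagger treatments so each is imaged at the same time, say 20 minutes, aiming for 30 cells each.

Bring a coat-protein-only strain to reveal aggregates, and fixed cells to measure apparent motion from noise. Analyse bright foci separately, as starvation can collect mRNAs into granules. Track one movie before leaving, then plan three independent cultures on separate days.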